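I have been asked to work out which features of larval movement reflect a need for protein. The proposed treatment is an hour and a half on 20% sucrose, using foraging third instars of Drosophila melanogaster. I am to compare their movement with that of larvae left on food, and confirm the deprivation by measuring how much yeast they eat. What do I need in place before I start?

My first concern is what else the treatment does. It roughly doubles drinking, so I will have thirsty animals as well as protein-deprived ones. A yeast assay would confirm appetite and leave the cause of their movement open. In fact, a quarter of an hour on water alone returns their crawling to about fed levels, which makes thirst the likely driver.

What I need most, then, is a water rescue for every behavior I score. I will divide a treated batch between water and fresh 20% sucrose for 15 minutes and put fed larvae through matching transfers. Rinses must be identical, and I will keep them short in case they rehydrate the animals.

The fresh sucrose group matters because recovery in both halves would suggest handling or elapsed time. Recovery on water alone would suggest water balance or relief from sugar load, without separating the two. A behavior that persists in both is my candidate for a protein rescue.

I will also run separate 15-minute dye assays for water and yeast, and I will attribute no behavior to protein hunger before its own rescue test.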